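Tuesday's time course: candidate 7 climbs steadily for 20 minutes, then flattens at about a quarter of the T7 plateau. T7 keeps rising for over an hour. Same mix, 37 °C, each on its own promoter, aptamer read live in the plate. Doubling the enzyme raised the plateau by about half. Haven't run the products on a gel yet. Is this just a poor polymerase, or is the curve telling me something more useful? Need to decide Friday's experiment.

The curve suggests candidate 7 is losing activity at 37 °C. A plateau that rises with enzyme fits that, and T7's higher yield argues against NTP or dye exhaustion. Product inhibition is the runner-up. Compare initial slopes before calling it poor.

On Friday, split a plateaued reaction and add fresh enzyme, template or buffer. A similar second burst with enzyme alone supports inactivation, while rescue by template suggests damaged or blocked DNA. If neither helps, try pyrophosphatase.

Alongside, preincubate enzyme without NTPs for 30 minutes at 37 °C or on ice, and run reactions at 25 and 30 °C with fresh DTT and 0.1 mg/mL BSA. Before dropping the candidate, also try 40 mM MES pH 6.5, since some phage polymerases yield much more there than in T7 buffer. Read endpoints in one neutral dye buffer at one temperature, since aptamer brightness varies with pH and temperature.

Run 20 and 60 minute samples on a urea gel too, because degradation or truncation could mimic this.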